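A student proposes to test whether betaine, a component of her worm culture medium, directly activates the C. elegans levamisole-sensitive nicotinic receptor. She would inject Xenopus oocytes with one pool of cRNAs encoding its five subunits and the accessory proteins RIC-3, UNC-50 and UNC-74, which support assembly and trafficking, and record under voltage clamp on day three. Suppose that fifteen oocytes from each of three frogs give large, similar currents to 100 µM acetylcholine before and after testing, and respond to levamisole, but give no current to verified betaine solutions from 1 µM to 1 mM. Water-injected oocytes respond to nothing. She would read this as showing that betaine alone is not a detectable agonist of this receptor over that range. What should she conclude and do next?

A negative result depends on whether the preparation could have said yes, so let's ask what might have hidden a betaine current. Poor expression or rundown would do it, but large acetylcholine responses before and after testing exclude both. Levamisole sensitivity and silent water-injected oocytes tie those responses to the introduced receptor.

Could the accessory proteins be doing something besides helping? By shaping assembly, they might favour one subunit arrangement over another. But all five subunits are supplied, the expected pharmacology appears, and three frogs agree. Nothing suggests that she has made the wrong receptor, and her claim concerns the one she expressed.

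Then there is betaine itself. It is an osmolyte, yet 1 mM is trivial against roughly 200 milliosmolar saline. The hydrochloride could acidify a weakly buffered solution, but her solutions are verified, and that would hardly explain silence at micromolar doses. Betaine can also be carried by electrogenic transporters, but the water-injected cells show no such current, and uptake could not plausibly empty a flowing bath.

Its quaternary ammonium group suggests one more possibility, that it opens the channel and also plugs it. Block would have to conceal activation across a thousandfold range, with no current on application or washout, which is a stretch for a molecule with no net charge. Very fast desensitisation is similarly unpersuasive when the same system readily resolves two other agonists, and her word "detectable" already allows for it.

Finally, betaine might alter the response to acetylcholine, or act on other worm receptors. I know independently of these data that ACR-23 is betaine-sensitive. Neither possibility contradicts a statement about betaine alone at this receptor.

None of these objections holds up, and I am confident in her reading. She should conclude that betaine alone, from 1 µM to 1 mM, is not a detectable agonist of the levamisole-sensitive receptor expressed in oocytes, and write it up with the recordings she has.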